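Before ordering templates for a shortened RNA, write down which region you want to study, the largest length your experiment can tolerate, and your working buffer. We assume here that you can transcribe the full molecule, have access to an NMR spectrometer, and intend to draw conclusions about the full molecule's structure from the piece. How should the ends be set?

1. Record the parent's 1D imino proton spectrum. It reports actual base pairing, which predictions can get wrong.
2. Make a modelled fragment, or remove 10, 20, 30 and 40 nucleotides per end. Count any residues added in transcription, since they can pair too.
3. Overlay spectra at the same buffer, temperature and concentration, so that differences reflect the cuts. If a small enough fragment retains the core peaks and gains none, skip to step 7.
4. Test mismatching samples by dilution or native gel, because dimers can also alter spectra.
5. Search beyond failures, changing one end at a time. For mouse AS-Uchl1 SINE B2 RNA lacking magnesium, a 30-nucleotide trim on both sides upsets core pairing, whereas cutting further on the 3′ side reinstates it. Stopping early forfeits any such recovery.
6. Scan between neighbours that differ. A single extra 3′ deletion gives that mouse core non-native peaks, though how widely this applies is uncertain.
7. Compare 2D imino NOESY spectra, which connect adjacent pairs and help distinguish deleted pairs from disrupted ones. Proceed with the fragment that preserves the parent's core connections.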